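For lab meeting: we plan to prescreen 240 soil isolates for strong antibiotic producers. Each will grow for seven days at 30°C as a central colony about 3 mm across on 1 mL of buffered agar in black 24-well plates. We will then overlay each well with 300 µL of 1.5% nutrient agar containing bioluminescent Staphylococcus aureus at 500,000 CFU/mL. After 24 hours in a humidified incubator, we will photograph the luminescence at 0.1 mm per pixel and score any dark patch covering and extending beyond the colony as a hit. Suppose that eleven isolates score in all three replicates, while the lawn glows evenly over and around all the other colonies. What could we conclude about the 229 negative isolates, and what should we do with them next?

The tempting reading is that the 229 aren't strong producers here, so let's ask whether a strong producer could have left an even glow.

Could the antibiotic have been diluted away? We have only 1.3 mL of agar and seven days of accumulation, so a strong, diffusible activity should show. If it had flooded the well, we'd see darkness throughout, which we don't. Could stray light hide a zone? Black walls limit crosstalk, and a 3 mm colony spans 3/0.1 = 30 pixels, so a larger patch should be obvious. A failed overlay is excluded by the glow, and our eleven hits show that the assay can reproducibly give dark patches.

Could resistant cells have refilled a zone? Each well receives 0.3 mL × 500,000 CFU/mL = 150,000 CFU. Even at a generous resistance frequency of one in a million, that's 150,000/1,000,000 = 0.15 mutants per well, giving an occasional speck rather than a lawn. Nor should killed cells keep glowing, because luminescence needs active metabolism. Oxygen or nutrient competition might dim the lawn, but that would create false hits, and our negatives glow even directly over the colony.

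What remains is the scope of the test. We've tried one medium, temperature, growth period and indicator. Antibiotic production often depends on conditions, and some compounds spare S. aureus, so we can't call these isolates incapable of making antibiotics. However, a prescreen for strong producers doesn't need to establish that.

We can therefore conclude, with high confidence, that the 229 don't produce strong, diffusible activity against this S. aureus strain under these conditions. We'd expect repeating the screen to add little or nothing, so we should set them aside and take the eleven forward.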